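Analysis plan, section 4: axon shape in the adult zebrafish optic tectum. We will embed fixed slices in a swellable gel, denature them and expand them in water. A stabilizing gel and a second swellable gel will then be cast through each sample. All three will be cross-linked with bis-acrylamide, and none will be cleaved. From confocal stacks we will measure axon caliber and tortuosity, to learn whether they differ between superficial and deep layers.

Preparation will be settled before layers are compared, because distortion would be scored as axon shape. Direct recasting assumes that the earlier gel is inert, although it retains vinyl groups that survive washing and can join later polymerizations. In mouse brain, quenching between castings improves fidelity, on the evidence of practical experience without a quantified comparison. Zebrafish tissue is untested, so we will presume neither benefit nor safety.

Several expanded first gels will be halved. One half of each will receive 0.2% ammonium persulfate (APS) and 0.2% TEMED in ultrapure water, without monomer, for 2.5 hours at 37 °C with gentle agitation. Its partner will receive equally warm water. Both will be washed in water for 30 minutes at 37 °C and again at room temperature. Each half will repeat its assigned treatment after the stabilizing gel is cast and washed.

After final expansion, a blinded analyst will score distortion and structural continuity within pairs. We will adopt the quench for all study animals if treated halves score better, and otherwise prepare them all without it.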